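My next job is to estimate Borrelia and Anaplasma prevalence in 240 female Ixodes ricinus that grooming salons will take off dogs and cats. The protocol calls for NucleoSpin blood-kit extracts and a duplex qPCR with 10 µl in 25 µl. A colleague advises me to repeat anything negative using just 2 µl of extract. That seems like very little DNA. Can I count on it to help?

Yes. Where these extracts completely block a target at 10 µl, 2 µl restores detection of a strong spike, while 5 µl only reduces failures. It can miss light infections, so I'll keep the 10 µl screen and its positives. Since results vary by lab, I'll run about 20 of my negatives with both targets spiked in, at both volumes, against a spike-only control, counting failures per target. No inhibition means staying at 10 µl with spot checks. If failures appear and 2 µl clears them, I'll repeat every negative for either target at 2 µl.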